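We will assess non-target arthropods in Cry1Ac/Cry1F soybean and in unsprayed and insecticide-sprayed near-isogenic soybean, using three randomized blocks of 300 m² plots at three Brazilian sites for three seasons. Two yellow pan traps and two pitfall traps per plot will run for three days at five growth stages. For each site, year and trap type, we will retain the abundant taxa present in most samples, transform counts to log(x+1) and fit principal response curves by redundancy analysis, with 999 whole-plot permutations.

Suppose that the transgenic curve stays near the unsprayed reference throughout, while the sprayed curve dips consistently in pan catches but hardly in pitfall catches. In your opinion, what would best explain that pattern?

Let's start with what each trap samples. Yellow pans mostly catch insects flying around the foliage, where the spray lands. Pitfalls catch ants, beetles, spiders and springtails on the ground, partly sheltered by canopy, litter and soil. So we expect the two groups to receive different doses.

Could the analysis be hiding something? Redundancy analysis assumes linear responses, so strong species turnover could distort the curves. But we would need taxa replacing one another across samples, and we are fitting one crop, site and season at a time, keeping only taxa present in most samples. Our gradients should be short, which suits a linear model on log counts.

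We should also ask whether movement blurs the pitfall result. Our plots are roughly 17 m across if square, so beetles can walk back in, and pitfalls count activity as well as abundance. That could soften a brief or modest decline. However, flying insects recolonize readily too, and we still see their dip, so movement is probably a secondary contributor.

Our best explanation is therefore that the insecticide reduces the exposed canopy and flying arthropods, while ground dwellers largely escape it. The Bt soybean has no detectable effect on the common non-target taxa, as we would expect from proteins active mainly against Lepidoptera. The sprayed dip shows that the pans can detect a disturbance of that size. We have less of that assurance for the pitfalls, and our conclusion does not extend to the rare taxa we filtered out.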